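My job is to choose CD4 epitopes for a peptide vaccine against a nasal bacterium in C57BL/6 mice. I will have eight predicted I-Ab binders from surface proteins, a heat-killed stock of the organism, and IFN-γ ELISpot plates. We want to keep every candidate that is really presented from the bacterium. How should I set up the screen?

My first instinct is to inject bacteria and recall with each peptide. But that raises a response to thousands of things and then asks about one. A response to a complex mixture probably gets divided so finely that real components fall below detection. If one CD4 cell in 100,000 recognises my peptide, a well of 500,000 gives five spots, easily lost in background. I would be discarding good vaccine candidates. The size of the penalty is unknown, but this design can miss even an epitope whose tetramer finds T cells after colonization.

So I will prime with peptides to expand the rare cells, and test processing by putting bacteria in the wells. Each group gets one peptide, 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and a control group gets adjuvant alone. On day 12 I will plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes. Separate wells get peptide at 25 µg/mL, titrated whole killed bacteria, or no antigen. After subtracting background, I will keep candidates whose peptide and bacterial recall both exceed those of the adjuvant-only mice.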